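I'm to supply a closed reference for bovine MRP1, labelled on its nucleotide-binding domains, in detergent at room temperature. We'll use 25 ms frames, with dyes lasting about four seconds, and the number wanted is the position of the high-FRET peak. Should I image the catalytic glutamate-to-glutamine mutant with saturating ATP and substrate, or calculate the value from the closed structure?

Fast bleaching is the obvious objection, but four seconds gives me about 160 frames per molecule, plenty for a histogram.

More interesting is that I'd be blocking one process when another can give the same result. Annexin A2 on cultured cells still gets clipped when one protease is inhibited, because a second cuts nearby. Likewise, this mutant loses hydrolysis but opens by reversing closure, after about 30 seconds, just as soon as wild type.

That would hurt if I needed long, unbroken closures. I only need a peak position. Reopening moves some frames into the low-FRET peak without shifting the high one, since both states last far longer than a frame. Active mutant molecules are closed about 80% of the time, which is ample.

I'll use the mutant, which also spares me assumptions about dye positions. I'll add 5 mM Mg-ATP and saturating substrate, build the histogram and fit the upper peak.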